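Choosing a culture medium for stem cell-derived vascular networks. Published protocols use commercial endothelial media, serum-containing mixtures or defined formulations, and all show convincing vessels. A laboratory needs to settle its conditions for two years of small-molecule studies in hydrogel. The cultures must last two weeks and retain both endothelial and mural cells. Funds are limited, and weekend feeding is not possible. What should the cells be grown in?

I would use one serum-free base, such as Advanced DMEM/F12 with GlutaMAX and 60 µg/mL ascorbic acid, and test compounds both with and without 50 ng/mL VEGF-A plus 20 ng/mL FGF2 after mesoderm induction. Spheroids that develop endothelial and mural cells together can form networks unaided, with the factors mainly adding outward sprouting. Yet a compound can abolish vessels in one medium and spare them in the other, so either alone can miss effects.

Feed on Monday, Wednesday and Friday, giving 1.5 to 2 times the volume on Friday. In fibrin, include aprotinin at about 100 KIU/mL to preserve the gel.

The alternatives are better in particular circumstances:

1. EGM-2 with 50 ng/mL VEGF-A suits cells differentiated before embedding. It is simple to prepare, and its 2% serum binds less compound than richer mixtures do.
2. StemPro-34 with 15% serum and 100 ng/mL each of VEGF-A and FGF2 is well established for vascular organoids. It is the fallback if networks or mural cells decline, but it costs more and can mask weak compounds.
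3. APEL is another defined base for studying pathways that serum activates, including TGF-beta and BMP. Homemade BPEL is cheaper but needs more quality control.

Not every line may grow unsupplemented, so first compare the pair with one alternative across three differentiations on the real feeding schedule. Score CD31 networks, PDGFR-beta-positive cell coverage and the response to sunitinib at day 14, and take the cheapest base that performs consistently. If unsupplemented networks fail, substitute the lowest supplementation that works. If mural cells are scarce, try 10 ng/mL PDGF-BB, and avoid carrying SB431542 over from differentiation.

Finally, reserve lots of growth factors and any serum and freeze single-use aliquots, since lot changes are a major source of drift over two years.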